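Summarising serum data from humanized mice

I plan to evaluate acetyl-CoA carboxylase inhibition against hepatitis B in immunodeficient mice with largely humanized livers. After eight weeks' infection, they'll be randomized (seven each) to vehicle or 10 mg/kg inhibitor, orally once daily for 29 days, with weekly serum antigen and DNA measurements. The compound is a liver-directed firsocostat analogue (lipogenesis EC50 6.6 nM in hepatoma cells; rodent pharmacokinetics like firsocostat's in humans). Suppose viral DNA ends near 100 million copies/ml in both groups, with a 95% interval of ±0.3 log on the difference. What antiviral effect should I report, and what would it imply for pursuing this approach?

An interval of ±0.3 log around essentially no difference excludes a reduction much beyond twofold, so this would be an informative negative result. The question is how far it extends.

The vehicle, gavage and serum handling are shared between groups and are unlikely to conceal a large effect. Chow is less inert, because dietary fat can reach hepatocytes without passing through acetyl-CoA carboxylase. It could sustain particle production despite inhibition, but patients also have circulating lipid, so that would be a real limitation of the approach.

The liver-targeting chemistry also makes exposure depend on uptake transporters, and daily dosing could allow lipogenesis to recover between doses. To explain the result, inhibition in the human hepatocytes would have to be weak or absent for much of the day. Nanomolar potency, a substantial dose and pharmacokinetics resembling those of a once-daily liver drug make gross underexposure unlikely, although they don't prove continuous suppression.

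Report no detectable reduction in serum HBV DNA after 29 days at 10 mg/kg daily, with the interval spanning roughly half to twice the vehicle level. Report the antigens separately, since subviral particle secretion can change independently of DNA. This result weighs against pursuing the inhibitor as a standalone way to lower viraemia. Before abandoning the target altogether, check HBsAg and measure liver malonyl-CoA or lipogenesis at trough. If lipogenesis is suppressed and HBsAg is also unchanged, I would deprioritize the approach.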